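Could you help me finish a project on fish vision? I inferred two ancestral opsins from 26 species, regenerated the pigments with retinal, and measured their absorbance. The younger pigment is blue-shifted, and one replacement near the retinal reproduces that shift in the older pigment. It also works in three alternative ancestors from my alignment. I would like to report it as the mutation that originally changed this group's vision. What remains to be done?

Ancestral sequences are estimated from whichever descendants you happened to include. If those fishes gained the residue separately, the software may infer one ancient gain. Your assays would still succeed, and your alternative ancestors share that bias.

Add all usable opsin homologs, especially early-diverging members within lineages and close outgroups. Reinfer the tree and ancestors, count the residue's origins, and see whether its position stabilizes as sequences accumulate. Then assay the updated candidates in the updated older pigment. Until timing and effect both survive, say "sufficient in this background, with timing dependent on sampling."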